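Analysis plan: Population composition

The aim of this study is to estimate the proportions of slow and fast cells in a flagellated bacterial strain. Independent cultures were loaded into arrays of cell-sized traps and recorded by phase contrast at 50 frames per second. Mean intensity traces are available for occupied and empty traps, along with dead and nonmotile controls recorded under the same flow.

The primary outcome will be the fraction of cells that remain slow throughout observation. A mixture fitted to whole-recording scores could overstate it, because motile cells can enter long slow spells in traps. Agreement among cultures would not exclude this bias.

1. We will calculate M(t) = SD(window)/SD(empty trap) in sliding 5-second windows, retaining cells that resemble the controls.
2. We will pool windows, weighting cells equally. If two modes emerge, the intersection of two fitted, weighted Gaussians will set the threshold. Otherwise, we will present the continuous distribution.
3. We will inspect individual traces and record slow-spell durations and q, the proportion of windows below threshold.
4. Cells will be persistently slow (q > 0.9), persistently fast (q < 0.1), or switching. These cutoffs are unvalidated, so we will vary them and the window.

We will report all three fractions, the observation time, and how many persistently slow cells resemble nonmotile controls. Mean q will separately describe time spent slow. Intervals will come from resampling cultures and cells. If truncated recordings show the primary outcome still declining at full length, we will label it an upper bound and extend recording.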